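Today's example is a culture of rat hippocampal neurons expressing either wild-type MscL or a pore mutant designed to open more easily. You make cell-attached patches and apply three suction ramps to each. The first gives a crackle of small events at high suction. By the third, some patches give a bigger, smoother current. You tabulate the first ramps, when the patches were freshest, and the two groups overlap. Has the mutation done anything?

Look at that change from a crackle to a smooth current. It suggests that you have two kinds of response. We call the bursts of small events partial. The larger, quieter currents that end sharply on release are full. Our best guess is that the cytoskeleton initially restrains the membrane and yields with repeated suction. Partial thresholds can be almost identical between variants even when the mutant's full threshold is far lower. By dismissing the later sweeps as drift, you may have thrown away the answer.

So let's redo it. Pull matched pipettes of 6–10 MΩ. Ramp right through the crackle to about 150 mmHg, release, and let the current recover. Keep cycling until you have several full responses. Use a pilot to fix the ramp speed, the rest and the maximum number of cycles, starting with about ten.

Next, hide the genotype and pressure, and label each sweep by shape alone. Throw out any that never come back to baseline. Now uncover the pressure and read it where current first appears or the slope clearly changes. Each patch gets one average per class. Your test of the mutation uses the full averages, and your sample size is the number of cells.

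What if a patch never converts? Then it has no full threshold, and you cannot borrow its partial one. Tell us how often that happened, how many cycles the others needed, and what the partial thresholds were.

This rests on slender evidence, so check it. Neurons carrying only the reporter should show no comparable current under the same treatment. Full thresholds should level off when plotted against cycle number. Excised patches, having less cytoskeletal support, should open near that level. And remember that if your question is how an undisturbed neuron responds, those early sweeps may be the ones you want.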